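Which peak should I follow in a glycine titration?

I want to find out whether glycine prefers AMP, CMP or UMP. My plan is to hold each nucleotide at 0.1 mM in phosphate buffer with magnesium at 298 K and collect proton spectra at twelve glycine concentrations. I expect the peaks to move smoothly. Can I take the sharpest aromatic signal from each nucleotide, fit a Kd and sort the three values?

Follow every resolved, nonexchanging proton, ideally two or more per nucleotide. With glycine, AMP can come first by H8 and last by H2, so choosing a peak can choose your answer.

Fit each to δ = δ₀ + Δδmax·L/(Kd + L), where L is glycine concentration, switching to the quadratic equation unless Kd is far above 0.1 mM.

Why would protons disagree? Small or almost straight curves often produce extreme estimates, but that hasn't been shown to explain AMP, whose protons can differ even when they seem to level off early. They might sense extra sites, or changes in magnesium binding or phosphate protonation. You needn't settle the cause, since the curves determine your next step.

If large, saturating shifts conflict, report them individually and check pH, magnesium and referencing. If the protons agree, or only small or nearly linear shifts stray, fit one Kd per nucleotide, with each proton keeping its own δ₀ and Δδmax. This works for cyclodextrins and proteins, though its accuracy for your pairs is unproven.

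Show the per-proton spread and refit without each proton in turn. Name a winner only if its lead exceeds the uncertainty and survives every omission that leaves a well-constrained curve.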